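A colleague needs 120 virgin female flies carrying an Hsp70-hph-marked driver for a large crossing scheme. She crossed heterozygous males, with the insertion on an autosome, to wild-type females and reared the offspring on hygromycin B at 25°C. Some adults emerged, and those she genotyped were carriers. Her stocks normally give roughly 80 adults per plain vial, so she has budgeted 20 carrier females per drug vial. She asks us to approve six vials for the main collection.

The usual budget takes one quarter of the normal yield, which assumes that every carrier survives the drug. Her PCR shows purity but says nothing about carriers that died. Basal Hsp70 expression can suffice for G418, puromycin and blasticidin yet fail for hph, so six uninduced vials could fall far short.

She should plan to heat shock at 37°C for 30 minutes, starting 24 hours after setup and repeating on days 3, 5 and 7. The need varies with insertion site, and the hygromycin evidence covers only one cassette at one site, so she should calibrate first. That means testing her cross and non-carriers across doses and vehicle, with and without heat, using four vials per condition. She should take the lowest dose that kills all non-carriers without appreciably harming carriers.

Carrier survival is then twice the ratio of drug yield to equally heated vehicle yield, provided all survivors are carriers. The number of vials needed is 120 ÷ (heat-shocked vehicle yield × ¼ × carrier survival), plus spares for missed virgins and infertile crosses.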